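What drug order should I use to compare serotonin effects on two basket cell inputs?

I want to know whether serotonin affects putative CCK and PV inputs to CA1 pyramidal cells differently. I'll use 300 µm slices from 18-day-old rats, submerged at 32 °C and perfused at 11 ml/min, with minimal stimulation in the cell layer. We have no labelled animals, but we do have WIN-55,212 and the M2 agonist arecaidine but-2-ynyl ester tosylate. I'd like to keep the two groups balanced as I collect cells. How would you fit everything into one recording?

Your 11 ml/min at 32 °C is the useful detail. In juvenile rat CA1 under those conditions, a short WIN application washes out, so you can identify the input before adding serotonin. Leaving WIN until the end, as people do when they assume it is irreversible, would hide each cell's group until the work was already done.

1. Include 10 µM NBQX and 50 µM APV in the bath. Hold the cell at −65 mV with an internal containing 100 mM K-gluconate and 40 mM KCl.
2. Stimulate 10–20 µm from the soma, barely above threshold, once every 10 seconds. Collect 5 minutes of baseline.
3. Give **1 µM WIN for 2 minutes, once**. Turn it off even if the IPSC hasn't levelled out. Expect a sensitive, putative CCK input to lose about 40%.
4. Judge the dip from an average that includes failures, set against baseline windows of the same duration. You will have few sweeps, and individual minimal IPSCs vary too much to read by eye.
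5. Wash in your normal recording solution, with no CB1 antagonist. Recovery takes roughly 5 minutes, but wait until the amplitude is actually steady at baseline. Throw out any recording that doesn't come back.
6. Apply serotonin and measure the change from that recovered level. Wash it off and look for reversal, so that you don't mistake rundown for inhibition.
7. End the WIN-insensitive recordings with 10 µM of your M2 agonist for 5 minutes. An IPSC that falls by about half supports a putative PV identity.

Residual WIN could still shift the size of a later response slightly, so add some serotonin-first controls if you need a precise figure. For the main series, tally the sensitive and insensitive inputs as you go, and carry on with whichever kind you are short of.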